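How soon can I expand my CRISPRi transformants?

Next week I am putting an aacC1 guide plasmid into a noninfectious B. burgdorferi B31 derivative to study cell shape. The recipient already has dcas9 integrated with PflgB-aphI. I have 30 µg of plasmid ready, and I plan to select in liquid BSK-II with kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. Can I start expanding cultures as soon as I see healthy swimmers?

Cells carrying PflgB-aphI can swim and multiply in 40 µg/mL gentamicin without any gentamicin marker. The cassette can push the inhibitory concentration up about fourfold, to roughly 80 µg/mL, so your healthy swimmers might have no guide plasmid. Use no less than 80, with your usual kanamycin.

Postpone the electroporation until you have titrated the dcas9 recipient itself, since plain B31 would miss this effect and its size may vary between strains. Include marker-free and aacC1 strains for reference. Seed duplicate 200 µL wells with 2,000 cells each across a doubling series of gentamicin, and incubate at 34°C under 5% CO2. From day four, look through at least five dark-field views per well. Several days later, identify the lowest dose that has remained red with no moving spirochetes.

Select at or above that dose and comfortably within the aacC1 strain's tolerance. If the endpoint is 80, then 160 is a reasonable, though untested, choice. Expand cultures once PCR detects the guide construct and an equally dense mock transformation remains blank.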